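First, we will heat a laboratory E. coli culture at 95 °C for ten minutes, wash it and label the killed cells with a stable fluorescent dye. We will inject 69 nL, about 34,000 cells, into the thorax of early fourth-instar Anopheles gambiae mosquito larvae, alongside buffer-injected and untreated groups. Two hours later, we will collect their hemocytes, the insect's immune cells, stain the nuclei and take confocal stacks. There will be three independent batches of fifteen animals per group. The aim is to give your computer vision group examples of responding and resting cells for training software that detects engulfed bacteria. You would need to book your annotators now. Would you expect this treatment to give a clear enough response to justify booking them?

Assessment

The annotators will need stacks containing plenty of hemocytes with fluorescent bacteria inside them, so my first question is whether heated bacteria remain attractive targets. Ten minutes at 95 °C kills E. coli and denatures its proteins, but leaves recognizable particles bearing peptidoglycan and much of their lipopolysaccharide. Mosquito hemocytes readily engulf dead bacteria and even latex beads, so viability is unnecessary. Labeling after heating and washing also spares the dye any heat damage.

Next I wonder about dose and timing. A larva has hemocytes numbering in the thousands, so 34,000 bacteria should provide several or more per cell. Injection puts them straight into the circulating hemolymph, bypassing the gut and cuticle. Phagocytosis begins within minutes, and fourth-instar larvae are fully capable of it. Two hours should allow substantial uptake while a stable label remains visible, even if digestion has begun.

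Recovery could reduce the yield, because many hemocytes stay attached to tissues and some bacteria may be melanized or cleared in clumps. Still, there are forty-five injected larvae. Even a few dozen usable cells from each would give over a thousand, and a modest engulfing fraction would supply hundreds of positive examples. Wounding may activate cells in the buffer group, but it cannot put fluorescent bacteria inside them, and the untreated group supplies resting cells.

That leaves bacteria stuck to the surface being mistaken for engulfed ones. A nuclear stain does not outline the cell, so some particles at the edges will be ambiguous. However, confocal stacks give depth information, and active hemocytes typically accumulate several bacteria beside the nucleus in the same optical planes. I would expect borderline cases to be a manageable minority among many obvious ones.

Yes, I would book the annotators now. I am quite confident that this treatment will give a clear phagocytic response, and the experiment can go ahead as described.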